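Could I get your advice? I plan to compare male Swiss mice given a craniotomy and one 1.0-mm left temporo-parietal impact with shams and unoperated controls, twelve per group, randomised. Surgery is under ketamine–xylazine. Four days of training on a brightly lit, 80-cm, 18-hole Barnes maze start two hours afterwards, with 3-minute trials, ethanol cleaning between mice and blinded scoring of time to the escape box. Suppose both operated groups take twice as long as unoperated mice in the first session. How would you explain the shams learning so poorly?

At first sight, the craniotomy itself seems to have impaired learning, and drilling can certainly irritate the cortex. But time to the box also depends on how readily a mouse moves, and these mice are only two hours out from ketamine–xylazine. Sedation, unsteadiness and low body temperature can last well after they right themselves, and they will be sore. That could easily double latency. Both operated groups share all this, while the unoperated mice escape it, which is exactly your pattern. Besides, in the first session nobody has had much chance to learn the location, so you are largely timing exploration.

I would check speed, immobility, path length and wrong-hole visits. Slow mice making no more errors, then catching up by the next day, would point to sedation. Better still, delay training for several days, until open-field activity has recovered, and add an anaesthetic-only group.

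So I wouldn't call the shams poor learners. They are most likely still recovering from anaesthesia and surgery, and that session can't tell you about their memory.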